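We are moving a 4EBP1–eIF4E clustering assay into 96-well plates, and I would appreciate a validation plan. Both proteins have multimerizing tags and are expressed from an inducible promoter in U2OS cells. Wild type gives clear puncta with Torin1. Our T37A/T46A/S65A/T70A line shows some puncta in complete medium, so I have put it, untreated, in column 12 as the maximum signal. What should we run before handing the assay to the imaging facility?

Replace the column 12 construct with one in which every serine and threonine of 4EBP1 is alanine, including the four you have already changed. The four-site mutant, 4A, still gains puncta when mTORC1 is inhibited, which untreated wells cannot reveal. It gives too low a maximum, and the facility could lose real inhibitors by counter-screening with it.

Other regulated sites are probably responsible, but they have not been mapped, so one extra substitution is no dependable cure. Replacing RAIP, the docking motif at residues 13–16, with alanines also produces constitutive puncta, although less is known about that construct.

1. Build Y54A/L59A as the always-off line. It disrupts eIF4E binding and should reveal unrelated aggregation. Avoid aspartates at the four major sites, which leave a mild response at high expression.
2. Build a line retaining the four major sites, with alanine at all other serines and threonines. A wild-type response shows that extensive mutation does not force clustering.
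3. Give every line vehicle or 50 nM Torin1 for about 12 hours. The half-time in U2OS is roughly two hours, but confirm dose and timing on wild type.
4. Titrate the inducer and compare cells within matched fluorescence bins.
5. Score the percentage with more than ten puncta, adjusting that cutoff to your background. Use about 50 cells in each of three replicates. Expect roughly 70–90% of inhibited wild-type cells to be positive.
6. Approve the new column 12 line only if it is equally high with and without Torin1.
7. Have future hits blotted for endogenous phospho-S6K and phospho-4EBP1, because puncta also depend on phosphatases. Do not reject hits for slow washout, since puncta can persist for hours even after amino acid refeeding.

This advice rests on one cytosolic reporter design in two cell lines, and results elsewhere are mixed. Keep 4A on the validation plate to measure its response in your hands.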